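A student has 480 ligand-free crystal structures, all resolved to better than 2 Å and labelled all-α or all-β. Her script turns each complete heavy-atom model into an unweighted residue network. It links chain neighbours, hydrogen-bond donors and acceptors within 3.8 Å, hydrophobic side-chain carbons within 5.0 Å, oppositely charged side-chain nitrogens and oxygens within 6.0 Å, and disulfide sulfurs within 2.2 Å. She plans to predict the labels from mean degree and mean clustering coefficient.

**Question 1. When do these two averages give a misleading picture of the classes, and does that apply here?**

The trouble arises when residues are linked indiscriminately, as with a Cα cutoff of 7–8.5 Å or with every heavy-atom contact. The classes then overlap, probably because helices and sheets both acquire many triangles. Someone using Cα distances would need to sweep the cutoff, looking closely around 5.5 Å, before judging the averages.

Her script, however, links only chain neighbours and chemically interacting residues. Such networks keep the classes apart at hydrogen-bond cutoffs from about 3.4 to 5.0 Å, and her 3.8 Å lies comfortably inside that range. She can use the networks as they are.

**Question 2. How should she carry out the analysis?**

She should proceed as planned. For each protein, she counts the links E and residues N and calculates mean degree as k = 2E/N. For each residue, she counts its neighbours d and the links t among them, then calculates 2t/[d(d−1)], assigning zero when there are fewer than two neighbours. Averaging over residues gives C.

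She then sets aside whole protein families, fits a logistic regression on k and C to the remaining structures, and predicts the labels of those set aside. She reports accuracy separately for each class, along with her linking rules.

**Question 3. How should she read the result?**

She can take the held-out accuracy at face value for structures like hers. She should expect most proteins to be assigned correctly, with all-α proteins tending to be higher in both measures. A few errors are ordinary and give her no reason to rebuild the networks. Her conclusion covers these two classes only, since α+β and α/β proteins would overlap both.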